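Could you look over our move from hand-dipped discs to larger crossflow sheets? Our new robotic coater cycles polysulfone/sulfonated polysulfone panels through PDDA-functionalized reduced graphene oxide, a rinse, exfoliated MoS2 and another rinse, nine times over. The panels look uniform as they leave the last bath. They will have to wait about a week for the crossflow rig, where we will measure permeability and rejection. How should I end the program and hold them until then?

Most people would have the robot park each panel in water, to protect the pores and keep the MoS2 from restacking. Unfortunately, a coating that has stayed wet since deposition can float off this support. Your robot builds the same electrostatically bound film as hand dipping, so the risk carries over.

End the program at the last rinse, move the panel to a 60 °C oven for 10 minutes, and then put it in the holding tank. Never leave it to dry out on the arm overnight, because a dehydrated support loses its permeability. With your nanosheet polycation, budget for roughly twenty percent less flow, mostly due to the support itself.

The adhesion benefit rests on visual checks, and large panels may dry unevenly. Soak heated and unheated offcuts and watch for shedding. Compare their permeabilities, volume/(area × time × pressure), with those of bare offcuts treated likewise, since extra loss suggests restacking. Keep the gentlest treatment that stops shedding. Finally, check steady-state polyethylene glycol rejection on offcuts before and after the week's wait.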